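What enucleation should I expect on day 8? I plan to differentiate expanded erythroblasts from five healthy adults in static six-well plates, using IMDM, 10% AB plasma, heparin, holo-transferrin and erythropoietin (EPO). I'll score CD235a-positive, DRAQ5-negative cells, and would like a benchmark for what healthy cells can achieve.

You are measuring capacity against a single fixed background. If that background is restrictive, every sample falls short together, and their agreement makes the shortfall look normal.

Here the background is IMDM, and you should expect about 20–30%. As a benchmark, that would understate achievable day 8 enucleation roughly twofold.

The basal medium itself limits differentiation, and 10% plasma doesn't rescue it. Human plasma-like medium (HPLM) gives over 50% and more cells, although the evidence is from one laboratory and the reason is unknown. Split at least three donors between the two bases, matching supplements, density and feeding. For routine use, HPLM needs only 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, refreshed on days 3 and 6. Quote your benchmark together with the medium and harvest day.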